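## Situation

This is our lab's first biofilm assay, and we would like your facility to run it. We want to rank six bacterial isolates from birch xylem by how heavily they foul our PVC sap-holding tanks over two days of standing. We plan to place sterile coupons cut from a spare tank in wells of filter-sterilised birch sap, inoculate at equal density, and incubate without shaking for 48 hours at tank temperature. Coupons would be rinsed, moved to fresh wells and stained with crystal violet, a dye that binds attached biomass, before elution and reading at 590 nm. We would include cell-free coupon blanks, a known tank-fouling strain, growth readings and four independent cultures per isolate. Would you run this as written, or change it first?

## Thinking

Crystal violet assays were developed to measure biomass stuck to plastic in still liquid, and they tend to mislead when the real setting has a different surface, medium or flow. Your tanks hold standing sap against PVC for two days, and you have matched the material, liquid, temperature and duration. The usual objection to static wells therefore falls away.

Sap is much leaner than laboratory broth, so the signal could be weak. However, enriching it would change the question and possibly the ranking. Your known fouling strain will show whether the assay detects relevant fouling, and the growth readings will help separate poor growth from poor attachment.

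The dye could also report something other than biofilm. Tank PVC, its cut edges or a film of sap components might retain stain, but the cell-free coupons measure that background. Growth on the well walls is left behind when you transfer the coupons. Cells might simply settle onto the surface, but rinsing removes loose sediment, and whatever settles and sticks would also foul a tank floor.

Comparing different isolates raises another possibility, because they may produce different amounts of matrix and bind different amounts of dye per cell. That would matter if you wanted cell numbers. You want attached material, to which matrix and dead cells both contribute, so the stain is a reasonable, if approximate, measure. Four independent cultures should reveal large differences, with close isolates remaining tied.

Finally, filtering removes the resident microbes that an isolate would meet in a tank. Yet keeping them would prevent you from attributing the deposit to that isolate, which is the purpose of the ranking.

None of these concerns exposes a gap in the design, and I am fairly confident it will answer your question. We would run it as written.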